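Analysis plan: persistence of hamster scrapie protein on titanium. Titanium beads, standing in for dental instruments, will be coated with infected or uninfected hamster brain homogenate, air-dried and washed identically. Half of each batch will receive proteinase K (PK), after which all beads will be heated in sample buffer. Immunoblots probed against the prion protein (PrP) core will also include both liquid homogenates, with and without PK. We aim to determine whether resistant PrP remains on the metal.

Conventional scoring requires a 6–8 kDa downshift, which risks false negatives because PrP dried and digested on steel can survive as weaker, unshifted bands. Evidence is limited and titanium may differ, so our controls will establish its pattern.

We will score infected beads as positive if PrP persists after PK at either position. Both bead types must show clear undigested signal, uninfected beads and homogenate must clear, and infected homogenate must shift. Clearance of uninfected beads shows that binding alone does not protect normal PrP. If they retain signal, we will titrate PK before scoring.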